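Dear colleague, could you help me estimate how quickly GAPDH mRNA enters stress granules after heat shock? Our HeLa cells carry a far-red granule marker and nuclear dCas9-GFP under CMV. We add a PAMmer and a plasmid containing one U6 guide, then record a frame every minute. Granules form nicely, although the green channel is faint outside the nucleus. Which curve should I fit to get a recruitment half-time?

Please postpone fitting until you know that the green signal reports RNA. With one cassette against CMV expression, much of your dCas9 probably lacks guide. Surplus protein seeps into the cytoplasm, so your half-time could describe free protein. Bright nucleoli would support that suspicion.

First, rebuild the plasmid with six repeats of the whole U6 promoter, spacer, scaffold and terminator unit, plus a red transfection marker. Verify the repeat count. This change matters most.

Next, move to Tet-On dCas9 if practical. Begin around 1 µg/mL doxycycline, 12 hours ahead of transfection, and find a dose that leaves guide-free cytoplasm dark.

Then examine unstressed cells 24 hours after adding plasmid and PAMmer. Their background-corrected cytoplasm-to-nucleus ratio should exceed that of six non-targeting cassettes. Evidence across cell types is sparse, so include one-copy and three-copy plasmids. Check agreement with smFISH and confirm that GAPDH RNA and protein are unaltered.

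Finally, repeat the heat shock, including the non-targeting cells. Plot granule intensity relative to surrounding cytoplasm, and read off when target-specific enrichment reaches half its plateau.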